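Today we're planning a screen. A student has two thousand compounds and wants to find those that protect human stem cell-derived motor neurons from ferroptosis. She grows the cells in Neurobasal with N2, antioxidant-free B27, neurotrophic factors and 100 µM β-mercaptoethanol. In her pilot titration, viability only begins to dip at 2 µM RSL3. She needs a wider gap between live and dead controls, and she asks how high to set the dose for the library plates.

She can't choose a dose from that pilot. Look at the β-mercaptoethanol, or BME. You may know it as a way around blocked cystine import, and so expect it to be irrelevant when we inhibit GPX4 directly. Yet it can protect against RSL3 too, and changing the B27 leaves it in the bottle. If she just raises the dose, she risks screening against off-target toxicity.

So she splits one differentiation into two equally dense sets, with and without BME. For the second set, she exchanges the medium fully and keeps BME out of the drug dilutions. Topping up with an equal volume would leave half behind. She checks that vehicle wells stay healthy, then gives both sets twofold RSL3 steps from 2 µM to under 1 nM for 24 hours, each with its own vehicle wells and blanks.

Her screening dose comes from the BME-free curve. It should kill most cells while 1 µM ferrostatin-1 still rescues them, and the library must run in that same medium. Not every lab sees this protection, which is why she measures it before committing her compounds.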